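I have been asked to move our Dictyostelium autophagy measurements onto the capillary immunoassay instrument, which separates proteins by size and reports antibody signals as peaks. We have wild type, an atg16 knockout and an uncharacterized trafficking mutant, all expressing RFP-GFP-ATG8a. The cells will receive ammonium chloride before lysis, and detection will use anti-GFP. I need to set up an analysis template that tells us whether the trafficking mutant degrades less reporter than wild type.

Above all, I need to integrate the peak near 54 kDa as the cleavage product. The tandem reporter can shed ATG8a and leave RFP-GFP in one piece, with no detectable free GFP. That happens inside the cell, so changing from a membrane to a capillary will not alter it. A template built around 27 kDa could give every strain almost zero and make a defective mutant look like wild type.

First, I will give all three strains 100 mM NH4Cl twice, for two hours each time, to slow lysosomal digestion and let the product build up. I will also keep untreated samples.

Next, I will work out the masses from our plasmid map, linkers included, and choose a separation range covering 20–100 kDa. I expect the whole reporter near 70 kDa, but apparent sizes can shift in capillaries. I will therefore run anti-RFP too, and anti-ATG8a if we have it. The whole reporter should bind all three antibodies, whereas the joined pair should bind only the two against the fluorophores.

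Then I will take baseline-corrected anti-GFP areas within the linear range and calculate:

Fraction cleaved = RFP-GFP area / (RFP-GFP area + full-length area).

This lets me compare strains treated alike, although it gives no absolute degradation rate.

The expected pattern rests on one construct under one treatment, so I must see our product fall in the atg16 knockout before trusting it. Some may remain, because those cells still make a few autolysosomes. I will also watch 27 kDa. If a peak appears there and depends on autophagy, its area goes into both the top and bottom of the fraction.

Finally, I will image live cells and divide red-only puncta by red-only plus yellow puncta. A true defect should lower both readouts, though perhaps by different factors.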